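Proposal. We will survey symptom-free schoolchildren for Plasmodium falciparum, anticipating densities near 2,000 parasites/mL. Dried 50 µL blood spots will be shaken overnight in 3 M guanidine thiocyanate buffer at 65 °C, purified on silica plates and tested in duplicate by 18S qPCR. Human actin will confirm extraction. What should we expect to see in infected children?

Review. One processing step is set near its practical maximum, with no milder setting for comparison. Useful yield often peaks partway along such a range, because harder treatment also encourages competing processes. Enamel researchers meet this when they hurry mineral growth with concentrated solutions and get a disordered crust, probably because spontaneous precipitation swamps orderly growth.

Here the forced step is lysis, and the wanted product is scarce parasite DNA. The analogy only raises the question, but the behaviour of this extraction answers it. Expect infected children to test negative, with excellent actin signals, and prevalence to be underestimated.

Overnight lysis in this buffer can cut parasite recovery thirtyfold or more while human DNA recovery improves. The mechanism is unknown, and field samples still need validation. Please make sure that the buffer contains 16.7% isopropanol, lyse for one hour, then bind, wash and elute immediately. That should give an 18S Ct around 29–30 at your density. Include a blank and a low-density positive spot in every batch, and judge any protocol change by the parasite Ct. If that positive fails, distrust the negatives however good actin looks.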